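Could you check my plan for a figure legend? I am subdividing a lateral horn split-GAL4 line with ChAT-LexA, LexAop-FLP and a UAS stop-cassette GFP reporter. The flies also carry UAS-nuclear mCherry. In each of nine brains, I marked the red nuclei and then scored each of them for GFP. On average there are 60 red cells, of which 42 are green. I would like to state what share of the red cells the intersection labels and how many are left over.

Go ahead and divide and subtract. That arithmetic becomes unsafe when parent and intersection are counted in different genotypes, because the intersection may include cells outside the counted parent pattern. You scored GFP only in red cells of the same brain, so every cell in your numerator is also in your denominator.

For each brain, divide double-labelled cells by red cells for the share, and subtract them from red cells for the remainder. Your averages give about 70% and 18 cells. Report both with their spread across the nine brains.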